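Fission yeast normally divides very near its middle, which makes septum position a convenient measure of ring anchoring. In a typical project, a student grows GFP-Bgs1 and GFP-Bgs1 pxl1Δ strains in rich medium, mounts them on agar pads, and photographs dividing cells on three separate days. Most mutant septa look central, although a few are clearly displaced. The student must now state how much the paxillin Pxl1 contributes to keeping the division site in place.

A septum records where the ring finally came to rest. Without Pxl1, rings can slide until primary septum, made by Bgs1, becomes visible. GFP-Bgs1 reduces this sliding and the accompanying septation defects, possibly because the fusion is more stable or active, although that is unproven. Since normal septa are central anyway, the tag narrows the difference between strains. The student's mild phenotype probably understates the role of Pxl1.

The remedy is to add otherwise identical wild-type and mutant strains with untagged Bgs1 and stain all four with Calcofluor White. From length L and the distance d between septum and nearest end, calculate percent offset, 100 × (L/2 − d)/L. Report its distribution, the share above 10%, and separate counts of single and multiple septa. Use the untagged difference as the main result. Subtracting it from the tagged difference gives the tag's bias, which should be measured because only one construct is known to behave this way.

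Without the extra strains, the student should conclude that Pxl1 contributes and that its effect is probably underestimated in GFP-Bgs1 cells.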